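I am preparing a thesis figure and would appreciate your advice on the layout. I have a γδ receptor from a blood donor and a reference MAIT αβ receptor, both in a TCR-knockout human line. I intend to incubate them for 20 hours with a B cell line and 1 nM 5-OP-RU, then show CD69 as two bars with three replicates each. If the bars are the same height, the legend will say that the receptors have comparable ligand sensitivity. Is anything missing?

Replace the bars with dose curves taken at about 4 hours. Your planned conditions can produce equal CD69 from transduced MR1-reactive receptors that are roughly tenfold apart in early sensitivity, so level bars would not support that legend.

First confirm that both lines have surface CD3 and bind MR1 tetramer. Then treat the B cells with 0.0001 to 1 nM 5-OP-RU and incubate 50,000 of them with 100,000 T cells per well, in triplicate, including the knockout parent. After 4 hours, stain for CD20, CD69 and CD3ε, and measure CD69 on live CD20-negative singlets.

For a second panel, stimulate each line on plate-bound anti-CD3 for those same 4 hours. Similar responses will show your examiners that a shifted ligand curve is not due to a general signalling defect.

Make the main panel a plot of CD69 mean fluorescence intensity against log dose. In the legend, state the 4-hour harvest and the fold difference in ligand needed for the two receptors to reach the same intensity.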